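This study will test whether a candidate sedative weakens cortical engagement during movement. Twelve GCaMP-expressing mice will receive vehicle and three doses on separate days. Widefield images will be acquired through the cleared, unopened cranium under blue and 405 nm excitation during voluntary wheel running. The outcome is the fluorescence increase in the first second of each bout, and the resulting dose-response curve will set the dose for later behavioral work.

A curve fitted directly could mistake a vascular drug effect for reduced neural activity. In this preparation, running can make indicator-free GFP fluorescence surge and then subside, even after 405 nm correction. We will therefore give every dose and vehicle to GFP-only mice with equivalent expression patterns, surgery and imaging. After identical processing and speed matching, we will fit the approximate GCaMP-minus-GFP response at each dose, bootstrapping animals and then bouts. Any follow-up under glass will keep these controls, since glass should lessen the surge but leave the slow artifact.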